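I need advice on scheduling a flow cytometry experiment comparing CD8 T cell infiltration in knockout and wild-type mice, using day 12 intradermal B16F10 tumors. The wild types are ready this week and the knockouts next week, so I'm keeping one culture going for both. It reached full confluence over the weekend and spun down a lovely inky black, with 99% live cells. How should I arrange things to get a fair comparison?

Inky pellets develop as B16F10 cells crowd together and turn dendritic, remaining alive while becoming worse at forming tumors. Your 99% cannot vouch for them. Tumor size affects infiltration, so a culture changing between weeks could masquerade as a genotype effect.

Throw this culture out and revive a frozen vial. Passage it three to five times, always short of 80% confluence, weekends included, and proceed only with gray or white pellets. Then inject age-matched mice of both genotypes together from one suspension. Color is a rough guide, so confirm that over 90% of wild types have tumors exceeding 2 mm on day 4.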